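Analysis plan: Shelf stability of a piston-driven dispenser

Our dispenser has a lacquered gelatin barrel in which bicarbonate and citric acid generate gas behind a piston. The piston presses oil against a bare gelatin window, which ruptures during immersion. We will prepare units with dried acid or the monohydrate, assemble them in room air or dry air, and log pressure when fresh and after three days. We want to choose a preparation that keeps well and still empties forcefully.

The primary outcome will be absolute burst pressure after storage, compared with the pressure needed for emptying. Percentage retention alone could favor units that are equally weak before and after storage.

Dried acid carries that risk. Its crystal water would have helped drive the reaction, and slower gas generation probably gives the wet window longer to soften. The cost can exceed half the pressure.

1. For at least five units per preparation and age, record assembly humidity, lag, subsequent slope, burst pressure and failure location.
2. Compare fresh units first, to separate the cost of drying from storage damage.
3. Plot burst pressure against immersion time. A downward trend would support softening, for which the evidence is still limited.
4. Prefer undried acid, assembled and foil-sealed at 15–19% relative humidity and kept at room temperature without desiccant, provided that it meets the requirement and slower firing is acceptable.
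5. If constant timing requires dried acid too, evaluate an enteric covering that protects the window while pressure builds.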